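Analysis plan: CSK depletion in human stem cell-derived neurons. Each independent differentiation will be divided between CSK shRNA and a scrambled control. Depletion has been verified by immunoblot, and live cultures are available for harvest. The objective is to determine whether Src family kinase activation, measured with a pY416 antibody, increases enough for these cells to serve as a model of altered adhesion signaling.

CSK is recruited to the plasma membrane, whereas neuronal FYN also occupies internal compartments with little CSK. Whole-lysate measurements could therefore miss activation and lead us to reject a useful model.

**Samples.** Intact cultures will be labeled with sulfo-NHS-biotin at 4°C, quenched, and lysed in 1% Triton X-100 with inhibitors. SDS is excluded because kinase recovery depends on association with labeled proteins. Input will be reserved before streptavidin capture, and both fractions blotted together at constant, unsaturated loads.

**Primary endpoint.** We define R as pull-down pY416 divided by input pY416. Each differentiation yields one knockdown-to-control quotient of R, and a one-sample t test will compare these with one.

**Interpretation.** Increased pull-down signal with stable input will support local activation. Increases in both will suggest widespread activation, even if R is unchanged. Total SRC and FYN in pull-downs will assess recruitment.

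**Validation.** Existing support is confined to mouse cortical neurons. A pilot with no-biotin and cytosolic-marker controls will set sample size and show whether whole lysates suffice.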